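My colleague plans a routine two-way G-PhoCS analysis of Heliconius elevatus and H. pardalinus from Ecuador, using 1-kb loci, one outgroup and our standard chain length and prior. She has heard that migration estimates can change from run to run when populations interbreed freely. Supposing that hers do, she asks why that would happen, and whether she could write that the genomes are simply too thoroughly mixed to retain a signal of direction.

The effect is real. When these species exchange more than about one effective migrant per generation (Nm), repeated analyses of the same data disagree about how much gene flow there is and which way it goes.

Her explanation is plausible but unproven. Nearly panmictic populations may hold too little information about migration, but the run length or the prior could instead be preventing convergence. What is certain is that high migration is sufficient with 200,000 iterations after 50,000 of burn-in and a gamma migration prior of α = 0.005 and β = 0.00001. Under those settings the effect also arises in simulated populations free of selection and genotyping error, so she need not invoke either.

I recommend these changes to her plan.

1. Fit the model three times, changing only the seed.
2. For each fit, compute Nm(A to B) = M(A to B) × θ(B) / 4, where M is the mutation-scaled migration rate and θ(B) is the recipient's mutation-scaled size. Compute the reverse too, and compare both across fits.
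3. Where the fits agree below roughly 1, present directions and credible intervals normally.
4. Where they agree at higher values, analyse simulations that mirror her data and settings before claiming a direction. One-way migration must be recovered, and balanced migration must come back balanced.
5. Support any conclusion of high gene flow with other evidence, such as near-zero FST, f4 tests, ancestry tracts or a site-frequency-spectrum model.
6. If a table requires one figure, give the largest Nm across fits and call it a maximum.

The plan can go ahead with those additions, and the manuscript may offer thorough mixing as one possible cause. If her high estimates conflict or lack support from simulations, she should report Nm > 1 and leave the precise amount and direction open.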